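Why would a binding site be present and still go unrecognised? I've been reading about plate assays in which a protein binds a sugar on one carrier molecule but ignores it on another. Staining can confirm that the sugar is there. Possibly the carrier changes how easily it is reached.

Something similar troubles the mapping of antibodies to HIV. A lone envelope subunit often fails to soak up antibodies directed at one of its own sugar sites. They may favour the three-part assembly, or the manufactured subunit's sugars may differ. Either way, both readings tell me that having the site doesn't ensure presenting it properly.

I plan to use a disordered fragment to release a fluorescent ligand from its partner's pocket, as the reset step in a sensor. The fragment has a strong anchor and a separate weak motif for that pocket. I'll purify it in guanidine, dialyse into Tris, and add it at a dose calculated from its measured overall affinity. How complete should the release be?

My weak motif corresponds to the sugar, and its presentation probably depends on local structure within the fragment. Guanidine could disrupt that while the anchor continues to supply respectable affinity. I should therefore expect that release may fall well short of my calculation, and I might wrongly abandon the sensor. The analogies can't tell me by how much.

The specific warning, drawn from only one protein pair, is that a seemingly shapeless fragment can remain damaged after the denaturant has gone, with overall binding hiding most of the loss. I'll purify natively instead, lysing cold with lysozyme and excluding denaturants and heat through to storage. Then I'll titrate the fragment against the pocket ligand and set the dose from the fitted competition constant.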